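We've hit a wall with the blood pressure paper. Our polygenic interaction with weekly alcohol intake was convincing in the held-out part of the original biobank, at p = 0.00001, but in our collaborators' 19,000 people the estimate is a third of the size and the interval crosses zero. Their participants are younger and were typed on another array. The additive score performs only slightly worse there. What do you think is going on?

I suspect the interaction is smaller in younger people and that 19,000 is too few to detect it. The array is an unlikely main cause, given how well the additive score transfers. First test the difference between the two estimates, using identical units and the square root of their summed squared standard errors. If they are compatible, the replication may just be inconclusive.

I would then check these in order.

1. Power may be inadequate. Precision depends on the spread of alcohol intake as well as sample size, and a third of the effect needs nine times as many people. If you chose among scores or exposures using the held-out set, the original estimate is also probably inflated. Calculate power for half that effect.
2. Age and drinking patterns may differ. The same weekly total can mean weekend binges or decades of daily drinking. Harmonise units, separate former drinkers, and reweight your held-out sample to their age and intake distribution. If your estimate falls towards theirs, you have a likely explanation.
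3. The original may partly reflect treatment or confounding, which a held-out set shares with its training data. Handle medication identically, usually by adding 15 mmHg systolic and 10 diastolic. Refit both cohorts with sandwich errors, a spline for alcohol, and interactions of both score and alcohol with age, sex, BMI and principal components. See whether it survives logging blood pressure and dropping the heaviest 1% of drinkers.
4. The score may transfer poorly if it uses different variants from the additive one. Check allele alignment and imputation quality, then rescore your own sample using only the variants they have.

The reweighting is the most informative quick check and needs only summary tables from your collaborators. If nothing resolves the gap, seek an older third cohort with the analysis fixed in advance. You can still publish both estimates with their intervals, stating that the interaction was validated internally but remains unconfirmed externally.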